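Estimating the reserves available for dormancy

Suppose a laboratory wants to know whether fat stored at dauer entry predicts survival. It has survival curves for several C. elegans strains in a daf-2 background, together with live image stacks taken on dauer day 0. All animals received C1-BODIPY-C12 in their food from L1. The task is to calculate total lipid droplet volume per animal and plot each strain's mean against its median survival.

A hasty calculation would underestimate reserves by subtracting the brightest objects as gut granules, distorting the relationship with survival. Granules dominate this dye's signal in late non-dauer larvae, but in newly formed daf-2 dauers most bright bodies are lipid droplets. Include them when summing volumes. Before plotting, image daf-2; glo-4 animals, which lack gut granules, with the same age, labelling and exposure. A preserved pattern supports the volume estimates. Loss of the bright bodies suggests that they were granules, in which case reserves should be measured in fixed, stained animals.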